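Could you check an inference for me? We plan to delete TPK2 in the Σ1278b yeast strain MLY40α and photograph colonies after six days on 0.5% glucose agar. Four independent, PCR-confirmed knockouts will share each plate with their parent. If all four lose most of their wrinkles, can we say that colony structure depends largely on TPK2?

Most people would worry about a stray mutation from transformation, but agreement among four independent knockouts makes that unlikely. What all four share is descent from one laboratory stock that you assume is intact. Anything it acquired long ago passes to every derivative and can shape the response to your manipulation. One human cell line, for instance, runs drug-inducible genes without the drug, because it still makes an activator introduced when it was immortalized.

Your stock's legacy is a loss. MLY40α has a stop at codon 406 of RIM15, so your knockouts would be double mutants, and you would overstate TPK2's role.

The stop hardly shows in the parent, but greatly strengthens the otherwise weak effect of deleting TPK2 or MGA1. Make your deletion in MLY41a, after sequencing to confirm its intact RIM15, and compare it with that parent. Don't simply compare the two knockouts, because MATα colonies are independently a little less complex. If you also make the MLY40α knockout, restore RIM15 in it, which should bring back much of the wrinkling.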